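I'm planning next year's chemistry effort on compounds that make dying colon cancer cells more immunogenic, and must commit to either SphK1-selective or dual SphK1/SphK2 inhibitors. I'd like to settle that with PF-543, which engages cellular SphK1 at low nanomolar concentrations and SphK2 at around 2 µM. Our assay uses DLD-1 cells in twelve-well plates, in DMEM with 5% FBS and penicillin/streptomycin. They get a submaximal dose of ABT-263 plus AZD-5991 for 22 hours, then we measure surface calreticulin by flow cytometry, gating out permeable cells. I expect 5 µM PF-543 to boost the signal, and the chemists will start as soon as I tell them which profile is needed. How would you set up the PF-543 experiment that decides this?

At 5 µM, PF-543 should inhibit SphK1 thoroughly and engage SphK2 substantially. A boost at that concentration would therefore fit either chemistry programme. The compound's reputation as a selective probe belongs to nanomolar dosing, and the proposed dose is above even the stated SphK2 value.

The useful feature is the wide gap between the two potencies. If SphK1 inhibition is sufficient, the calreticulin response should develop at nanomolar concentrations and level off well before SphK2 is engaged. That prediction assumes, however, that stopping synthesis actually deprives the cells of sphingosine-1-phosphate. Where else could they get it? They spend all 22 hours in 5% FBS, which carries that same lipid and can stimulate its receptors however thoroughly SphK1 is blocked. A response confined to micromolar doses in this medium might therefore reflect the extra pressure needed to overcome an outside supply. It would leave the isoform unassigned.

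This is a risk whose size the stated potencies cannot tell me. Delipidating the serum gives the selective dose a fair test, although it also removes other lipids, so a change would not prove that sphingosine-1-phosphate was responsible.

I would run the deciding titration in DMEM with 5% delipidated FBS, using vehicle and 10 nM, 100 nM, 1 µM and 5 µM PF-543, each with and without ABT-263 plus AZD-5991, in three independent experiments. Reset the death stimulus beforehand so that it is still submaximal. Choose SphK1-selective chemistry if 100 nM reproducibly raises calreticulin above stimulus alone. If only micromolar drug works even there, dual inhibition becomes the candidate, subject to SphK2 depletion excluding an unrelated target. I am reasonably confident that this will identify the profile needed in these cells.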